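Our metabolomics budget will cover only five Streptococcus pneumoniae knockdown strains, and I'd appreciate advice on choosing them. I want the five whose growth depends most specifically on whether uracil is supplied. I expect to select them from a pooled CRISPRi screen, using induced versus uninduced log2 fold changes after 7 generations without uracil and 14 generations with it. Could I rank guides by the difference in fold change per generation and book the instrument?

That ranking could spend your budget on strains unrelated to uracil. In a pooled pneumococcal CRISPRi library, fold changes don't scale linearly between 7- and 14-generation conditions, so division leaves misleading differences.

Harvest both media at equal generations. If you can't, plot long against short values, treating near-zero counts as bounds, and divide only if the rest follow a straight line with slope near two. Otherwise, test both durations in one medium. Preserve a mismatch that disappears there, since it could be biological. If it persists, choose your five from a matched rerun.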